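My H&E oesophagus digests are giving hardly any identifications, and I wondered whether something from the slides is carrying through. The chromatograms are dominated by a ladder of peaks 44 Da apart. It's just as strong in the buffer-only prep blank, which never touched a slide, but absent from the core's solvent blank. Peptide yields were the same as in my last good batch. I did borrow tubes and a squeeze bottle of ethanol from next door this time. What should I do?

That ladder is almost certainly polyethylene glycol (PEG) or a PEG-based detergent introduced during the prep. The equally strong prep blank rules out the slides, and the clean solvent blank clears the core's system. With normal yields, your peptides are probably there but suppressed.

The squeeze bottle is my first suspect, since it may carry detergent residue and its contents are unverified. The borrowed tubes come next, followed by a contaminated buffer stock.

1. Stop injecting these digests and tell the core, since PEG can linger in the column and source.
2. Set the borrowed items aside. Return to your usual tubes and fresh, high-purity ethanol in glass that has never been washed with detergent.
3. Prepare three small tests: borrowed ethanol in your usual tube, fresh ethanol in a borrowed tube, and fresh ethanol in your usual tube. Match your prep's volumes and contact times, dry them down and redissolve in 0.1% formic acid.
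4. Ask the core to run these diluted, with the expected cleanest first, or check them by MALDI. The ladder should follow the culprit. Include a full prep blank using your usual supplies, and remake the buffers if that is still contaminated.
5. Once the blank is clean, repeat the prep from leftover lysate or spare sections, checking one sample before committing the rest.

If the digests are all you have, try rescuing one first. Ordinary C18 desalting won't help much because PEG binds and elutes alongside peptides. I'd use strong cation exchange tips: load below pH 3 in low salt, wash thoroughly with acidified 20 to 30% acetonitrile, elute with 5% ammonium hydroxide in 30% acetonitrile, and dry. The neutral PEG washes through while the peptides stay bound. Peptide-level SP3 at 95% acetonitrile or above is an alternative if you already have beads. Both lose some peptides, so treat every sample in the comparison the same way.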